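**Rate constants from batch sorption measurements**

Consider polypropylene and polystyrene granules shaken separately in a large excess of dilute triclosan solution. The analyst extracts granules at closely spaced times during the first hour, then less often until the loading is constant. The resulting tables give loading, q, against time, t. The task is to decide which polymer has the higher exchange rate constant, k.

Exclude the point (0,0), even though the granules began clean, and fit q = qe − (qe − q0)exp(−kt), adjusting the plateau qe, the intercept q0 and k. The intercept accounts for rapid sorption while diffusion layers become established, which can contribute half the final loading.

The familiar form, q = qe[1 − exp(−kt)], accommodates this burst by raising k, sometimes about tenfold. It may follow the points closely yet put the polymers in the wrong order. Reserve it for curves where q0 proves negligible and both equations give similar constants.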